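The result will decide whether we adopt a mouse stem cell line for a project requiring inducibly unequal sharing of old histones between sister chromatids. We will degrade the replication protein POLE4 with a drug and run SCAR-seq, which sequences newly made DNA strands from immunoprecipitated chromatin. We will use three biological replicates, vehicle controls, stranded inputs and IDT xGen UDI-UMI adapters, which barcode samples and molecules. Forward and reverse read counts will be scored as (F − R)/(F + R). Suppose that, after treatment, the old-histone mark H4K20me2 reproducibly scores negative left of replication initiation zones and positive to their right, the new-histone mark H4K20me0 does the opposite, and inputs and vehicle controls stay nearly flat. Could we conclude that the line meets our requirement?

What does the sign mean physically? To the right of an initiation zone, forks move rightward, and since DNA grows from 5′ to 3′, the new leading strand is the forward strand. To the left, it is the reverse strand. Taken literally, negative on the left and positive on the right puts old histones on the leading chromatid. That is surprising, because POLE4 helps deliver old histones to the leading strand, so losing it should favor the lagging one.

Could the labels be reversed? The score relies on forward reads representing forward nascent strands, which depends on adapter layout, which mate is counted and the processing convention. These Y-shaped adapters preserve strand information, and their barcodes give me no reason to expect its loss, but I cannot tell how the reads are assigned. Would a reversal matter? Swapping F and R multiplies every score by minus one. Zero stays zero, and opposite patterns stay opposite. It could misname the favored chromatid, but it could not create inequality, and the requirement specifies no direction.

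Could degrading a polymerase subunit instead skew the recovery of new DNA? If one strand were labeled or recovered more efficiently, the stranded inputs would tilt, and both marks would lean the same way. Flat inputs and mirror-image marks exclude that as the explanation. Amplification noise likewise would not reverse at initiation zones across three replicates.

Might the line be asymmetric already, through a leaky or disruptive degradation tag? Then the vehicle samples would show the pattern too. They are nearly flat, so the asymmetry depends on treatment.

On those results I would conclude, with high confidence, that the line gives inducibly unequal sharing of old histones, and I would adopt it. The remaining risk is misnaming the direction, so check the strand assignment against a sample of known polarity before stating which sister receives the old histones.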